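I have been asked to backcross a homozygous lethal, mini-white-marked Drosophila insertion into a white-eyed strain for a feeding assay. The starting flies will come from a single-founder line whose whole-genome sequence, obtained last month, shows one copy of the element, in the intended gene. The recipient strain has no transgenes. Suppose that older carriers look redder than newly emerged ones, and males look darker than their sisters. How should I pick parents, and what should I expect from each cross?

I need to think first about when eye colour misleads. Mini-white reports an insertion wherever it sits. An unverified stock can carry two, which separate during backcrossing, and the unintended one can give the darker eye. Both can be homozygous lethal, so that check offers no protection. With such a stock I would breed every shade separately and choose by a PCR across the transposon–gene junction.

The sequence settles that question for these flies. They carry one element, it is in the right gene, and the recipient brings no other. There is no second insertion to separate out. Differences in shade that follow age and sex are ordinary behaviour for this marker, and they need no separate stocks.

So the routine procedure will do.

1. I will collect pigmented virgin females from the sequenced line and cross them to recipient males. Using carrier females allows recombination to replace the background around the insertion.
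2. I will choose pigmented virgin daughters, leaving out any that carry a balancer from the starting stock, and cross them to recipient males again.
3. I will continue for six or more generations, pooling carriers regardless of how deep their colour is.
4. For the feeding assay, I will compare pigmented heterozygotes with white-eyed siblings of matching age and sex.
5. If we need a permanent stock, I will balance the insertion at the end.

From each heterozygous mother crossed to a white-eyed male, I expect roughly half the offspring to be pigmented, provided carriers survive normally. Young females may be faint, so I will look closely before scoring them as white. Their colour should deepen as they age. If we measure target mRNA, I won't insist on a full halving, since a true heterozygous insertion can reduce it by less.

I will go ahead with one line and follow it by eye colour.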